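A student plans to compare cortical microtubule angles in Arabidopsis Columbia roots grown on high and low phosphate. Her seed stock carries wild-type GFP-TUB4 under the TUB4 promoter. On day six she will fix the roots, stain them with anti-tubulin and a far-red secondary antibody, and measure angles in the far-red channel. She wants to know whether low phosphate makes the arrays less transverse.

Question 1. When does this seed stock cause difficulty for microtubule imaging?

Answer. The difficulty comes when GFP is the signal used to see root microtubules. The wild-type fusion labels cortical arrays in shoots but stays cytosolic in roots. Someone filming living roots with GFP-TUB4 should use the T166A version under the TUB4 promoter, after checking its growth and dynamics.

Question 2. Which detail decides whether that difficulty affects this student?

Answer. Her signal comes from antibody staining of fixed roots. The antibody recognises the plant's own tubulin in the arrays, whether or not the GFP fusion has joined them. Cytosolic GFP is also spectrally separate from her far-red label. She needs orientations at one time point, so nothing requires living cells.

Question 3. How should she proceed?

Answer. She has no need for a new construct. She should fix and stain both groups together, image the same root zone in each, measure angles relative to the root axis, and compare the phosphate treatments as planned, with individual roots as replicates.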